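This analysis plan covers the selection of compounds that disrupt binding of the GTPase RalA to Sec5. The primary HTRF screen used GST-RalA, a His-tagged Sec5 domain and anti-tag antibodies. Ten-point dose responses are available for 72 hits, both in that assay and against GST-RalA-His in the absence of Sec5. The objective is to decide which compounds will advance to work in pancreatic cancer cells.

No compound will be excluded for inhibiting GST-RalA-His alone. That construct contains the target, so such a filter could remove true RalA ligands. Classification will await a GST-His control lacking RalA.

GST-RalA-His will be titrated to the primary signal, and GST-His will be used at the same concentration, with identical antibodies and buffer, to keep GST dimerisation comparable. Dose responses will be run in all three assays. We will calculate R as 10,000 times the 665 nm/620 nm emission ratio and percent inhibition as 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), reviewing donor emission for optical interference.

Compounds inhibiting GST-His near their primary potency will be excluded. Those sparing GST-His but inhibiting GST-RalA-His will advance as candidate binders, even when equally potent in the primary assay. Those inactive in both controls will also advance.

The candidate label has unknown predictive value and could reflect aggregation or denaturation. Both advancing groups will therefore undergo SPR with GST-free RalA, followed by endogenous co-immunoprecipitation normalised to recovered bait and measurement of RalA signalling in cells.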